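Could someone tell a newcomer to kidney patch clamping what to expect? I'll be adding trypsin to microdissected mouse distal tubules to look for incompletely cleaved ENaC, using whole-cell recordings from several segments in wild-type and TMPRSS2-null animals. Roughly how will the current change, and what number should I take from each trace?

Your trace can contain two separate increases. Trypsin quickly activates incompletely cleaved surface channels, and in the late connecting tubule and initial cortical collecting duct (CNT/CCD), current also grows slowly by itself. A plain before-and-after ratio lumps these together.

Expect the clearest responses in the nulls. At 20 µg/ml, they usually top out within 3–5 minutes and then sag, so waiting for a steady level undersells them. Wild-type CNT/CCD gains only around 40%, which can resemble drift, and the wild-type late distal convoluted and early connecting tubule doesn't respond.

Begin by watching a few treated and mock cells per segment and genotype for 10–15 minutes. Keep 2 µg/ml soybean trypsin inhibitor in trypsin-free solutions as a precaution, and cycle 4 µM amiloride to follow the sensitive current. Divide its value three minutes after the switch by its value one minute before. If your peak falls outside 3–5 minutes, shift the reading for every group. The number to take is that ratio minus the average ratio of time-matched mock cells from the same segment and genotype.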